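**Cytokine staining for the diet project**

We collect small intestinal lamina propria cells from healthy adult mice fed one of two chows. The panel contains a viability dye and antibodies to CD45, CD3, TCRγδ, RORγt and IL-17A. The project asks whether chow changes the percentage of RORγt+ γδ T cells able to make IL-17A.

These percentages come from activating cells while blocking secretion, so that cytokine accumulates where antibodies can detect it. When the readout in this population is IFN-γ, ordinary activation misses nearly all capable cells, and 3 hours of IL-23 priming is needed first. This project measures only IL-17A, which they make without priming, so use the standard stimulation.

1. Divide each preparation between two wells of complete medium, so that every mouse has its own background control.
2. Give one well 50 ng/mL PMA and 750 ng/mL ionomycin to trigger cytokine production.
3. Immediately add monensin (GolgiStop, 1 µL/mL) to both wells to retain the cytokine.
4. Incubate for 3.5 hours at 37°C, handling both diet groups together so that timing cannot mimic a diet effect.
5. Wash in cold PBS and stain for viability and surface markers. Then fix and permeabilize, because RORγt and IL-17A are intracellular.
6. Determine the IL-17A+ percentage of live RORγt+ γδ T cells and subtract background. Compare diets using one value per mouse, since wells from one animal are not independent.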